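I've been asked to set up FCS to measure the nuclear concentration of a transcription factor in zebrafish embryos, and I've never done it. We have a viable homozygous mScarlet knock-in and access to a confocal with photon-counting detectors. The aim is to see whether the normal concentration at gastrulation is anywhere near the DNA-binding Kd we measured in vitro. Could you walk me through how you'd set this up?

I'd use point FCS with a calibrated focal volume, after checking that mScarlet matures fast enough. At gastrulation, much of a newly made factor may still be dark, so treat your result as a lower bound on the tagged protein.

1. Use a 40x or 63x water objective of about NA 1.2, 561 nm excitation and a one Airy unit pinhole. Confirm that your system can correlate or export photon arrival times.

2. Calibrate each session with 10 to 50 nM of a red dye with a known diffusion coefficient, such as rhodamine B, correcting for temperature. Adjust the collar for maximum counts per molecule. Expect roughly 0.3 to 0.5 fL.

3. Mount dechorionated shield-stage embryos in 0.8% low-melt agarose against a #1.5 coverslip at 28°C. Use homozygous parents so maternal protein is tagged too, and include wild types for background and embryos with a little free mScarlet for practice.

4. Choose interphase nuclei within about 30 µm of the glass. Start at a few microwatts, staying where brightness rises linearly with power and bleaching is minimal.

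5. Record five 10-second runs per nucleus, discarding those with drift or spikes. Aim for five nuclei in each of ten embryos across three clutches.

6. Fit two diffusing components plus a blinking term to obtain the molecule number, N. Correct for background by multiplying N by (1 − B/F)², where B is the wild-type count rate and F the total. Divide by the volume and Avogadro's number: one molecule in 0.4 fL is about 4 nM.

FCS works best from about 1 nM to several hundred. If nuclei move too much or bound protein bleaches, use image intensities calibrated against FCS of free mScarlet. A quantitative western against recombinant mScarlet can reveal a large dark pool. Tagging can also lower a protein's abundance, so if you have an antibody to the factor, blot stage-matched embryos and divide your concentration by the knock-in to wild-type ratio.

Compare both total and fast-component concentrations with your Kd, since the latter better approximates free protein. Agreement within a few fold counts as near, given competition from chromatin.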